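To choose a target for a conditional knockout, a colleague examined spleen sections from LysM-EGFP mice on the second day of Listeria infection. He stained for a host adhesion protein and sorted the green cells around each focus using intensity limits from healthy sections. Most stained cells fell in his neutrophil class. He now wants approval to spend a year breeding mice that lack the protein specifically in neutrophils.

Assigning cell types from healthy intensity limits is common practice, but here it could send a year of breeding after the wrong lineage. Once splenic Listeria infection is established, inflammatory monocytes and neutrophils carry similar amounts of EGFP. His neutrophil class may therefore contain many monocytes, and his images support only the claim that myelomonocytic cells express the protein.

Before approval, he should stain day-two and uninfected spleen suspensions for the protein together with CD11b, Ly6G and Ly6C. Within the CD11b gate, he should compare its expression on Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Overlaying their EGFP histograms at fixed settings will show whether a clear control separation has collapsed at his dose. That is worth measuring because the extent of convergence is only loosely documented.

Since suspensions lose positional information, he should also add Ly6G to the section stain to identify the cells at the foci. The knockout should target whichever population these independent markers implicate, which may be both.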